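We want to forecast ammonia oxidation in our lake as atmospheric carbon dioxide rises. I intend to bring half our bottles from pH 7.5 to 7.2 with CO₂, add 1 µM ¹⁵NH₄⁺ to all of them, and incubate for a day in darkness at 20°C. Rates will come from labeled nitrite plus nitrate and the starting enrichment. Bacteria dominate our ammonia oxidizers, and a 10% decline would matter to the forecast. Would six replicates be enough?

Put your next effort into measuring the ammonium itself. There is at least one bacteria-dominated lake where this pH shift lowers rates calculated your way by 10–15%, yet ¹⁵NO₂⁻ isotope dilution registers no drop. The reason is unsettled, but the discrepancy is as large as the effect you care about.

Using the starting enrichment assumes that no unlabeled ammonium enters the pool. If it dilutes one treatment's tracer more, all six replicates will share the error.

1. Measure ammonium concentration and ¹⁵N fraction at the beginning and end in both treatments.
2. Estimate each treatment's mean fraction, most simply by averaging the two values.
3. As a first attempt at correction, multiply each rate by its initial fraction divided by that mean.

Without ammonium isotope analysis, and with rates near 0.5 µM per day, run parallel ¹⁵NO₂⁻ bottles and call any conflict between the methods unresolved.

If recalculation erases the decline, give the forecasters the corrected rates with no claim of inhibition. If it remains, confirm it in a new water collection before building it into the forecast.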